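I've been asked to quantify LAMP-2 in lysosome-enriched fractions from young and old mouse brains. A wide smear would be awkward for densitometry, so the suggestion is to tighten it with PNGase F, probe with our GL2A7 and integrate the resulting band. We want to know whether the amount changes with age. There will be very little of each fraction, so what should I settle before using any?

My main concern is whether there will be a band to integrate. In mouse fibroblast lysates, GL2A7 goes blank after PNGase F. That isn't every lab's experience, and brain fractions are different material, but it is reason enough to check. I could spend every sample on empty lanes that say nothing about abundance.

I'll take one spare fraction and make two tubes, with the same denaturation and incubation but enzyme in just one. Both get probed with GL2A7 and with C54H11, which still detects LAMP-1 after digestion.

A blank mock or no shifted LAMP-1 would send me back to troubleshoot. A GL2A7 band around 40-50 kDa would let me proceed. Losing only the digested LAMP-2 would mean trying an antibody validated on the deglycosylated mouse protein, although that might not help if the protein itself is being lost.

Then again, the question is about amount, and GL2A7 remains useful without digestion. I'll integrate the whole smear in undigested fractions for the age comparison, and digest only the spare until I've seen a core band.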